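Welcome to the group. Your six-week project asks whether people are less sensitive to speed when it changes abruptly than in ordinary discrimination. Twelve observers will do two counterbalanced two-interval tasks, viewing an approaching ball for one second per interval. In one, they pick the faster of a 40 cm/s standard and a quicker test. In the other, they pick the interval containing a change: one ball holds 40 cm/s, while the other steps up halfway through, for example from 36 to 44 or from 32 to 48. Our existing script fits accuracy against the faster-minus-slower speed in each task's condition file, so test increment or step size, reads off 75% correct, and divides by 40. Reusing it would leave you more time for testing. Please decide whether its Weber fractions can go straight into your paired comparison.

Your script only sees which interval was chosen, so let's consider what could produce a correct choice. Practice and fatigue shouldn't favour either task, since you counterbalance, and both have 50% chance performance, so 75% is a comparable criterion. Dividing by 40 is reasonable too, as it is the standard in one task and the mean speed in the other. An approaching ball's image accelerates even at constant speed, but that happens in both tasks.

The numerator is more troubling. A step from 36 to 44 is entered as 8 cm/s, yet neither half differs from the constant ball by more than 4. Someone could ignore the change entirely and pick the ball that finishes faster. Suppose, for illustration, that they need a 4 cm/s difference between balls. Your script gives them 4/40, or 0.10, in ordinary discrimination and 8/40, or 0.20, in the change task. They appear half as sensitive while making the same comparison equally well, and pairing cannot remove a factor shared by every observer.

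Would simply halving the step fix it? That suits someone comparing against the standard, but for someone who senses the jump itself, the full step is the relevant quantity. Accuracy in these conditions won't tell you which they did. There is also an unequal distance cue. Over one second, a 44 cm/s test travels 4 cm farther than the standard, whereas the stepped and constant balls both cover 40 cm. That risks flattering ordinary discrimination further.

So I'm confident the fractions shouldn't go straight in, although I can't say which strategy your observers will use. Keep the fitting code, but run the paired comparison with the change threshold expressed both as the full step and as its departure from 40, claiming lower sensitivity only if the deficit survives that halving. Before testing, also jitter starting distance and duration in both tasks, so that endpoint and distance travelled become unreliable guides.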